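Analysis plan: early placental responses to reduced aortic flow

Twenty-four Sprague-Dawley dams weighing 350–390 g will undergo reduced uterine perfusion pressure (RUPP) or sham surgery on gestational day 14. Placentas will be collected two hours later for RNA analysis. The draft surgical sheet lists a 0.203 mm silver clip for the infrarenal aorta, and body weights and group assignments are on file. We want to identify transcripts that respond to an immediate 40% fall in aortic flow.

The usual approach is to fit the customary clip and label the group "40% reduction," but gaps of 0.20–0.23 mm nearly occlude the aorta on placement. They remove roughly 85% of distal flow or more, so our transcripts would reflect severe ischemia.

We will therefore establish the gap in pilot dams, beginning at 0.43 mm, with 0.38 and 0.48 mm spacers available. This starting value rests on older calibration and needs local confirmation.

Under steady anesthesia, a transit-time probe will sit distal to the clip site, between the renal arteries and the iliac bifurcation. We will record ten minutes before clipping and five minutes afterward. Each dam's percentage reduction will be 100 × (1 − flow after / flow before). Values above 40% call for a wider gap, and values below 35% call for a narrower one. Adjustments will be small because the response is nonlinear.

We will report the gap, measured reduction and measurement time alongside hindlimb function, fetal survival and blood pressure. Any change in animal size or clip design will trigger recalibration.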